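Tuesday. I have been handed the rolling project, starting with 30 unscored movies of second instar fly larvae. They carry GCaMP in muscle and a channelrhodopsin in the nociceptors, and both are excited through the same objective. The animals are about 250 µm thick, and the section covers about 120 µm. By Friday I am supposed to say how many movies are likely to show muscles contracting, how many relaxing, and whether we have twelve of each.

My first guess is fifteen each, or perhaps extra relaxation if the animal pulls away from the light. But larvae roll toward the side that gets nociceptive input. Here that is probably the side nearest the objective, which is also the only side I can see. I should therefore expect about 80% contracting views, or around 24 movies, with only five or six relaxing.

That covers contraction. Twelve relaxing views, at about six rolls apiece, would take around 72 rolls in all. I will ask whether we have a stock for activating Goro command neurons, since starting the roll downstream can give both views.

First I need real counts, because the ratio is not well established across setups. For all 30, I will note whether the facing muscles shorten into the bend or lengthen out of it. Rotation direction gets its own column, as it could split evenly while the phases stay lopsided. I will analyze the two groups apart, take onsets only from the contracting group, and describe any dark muscle as undetected in that phase.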